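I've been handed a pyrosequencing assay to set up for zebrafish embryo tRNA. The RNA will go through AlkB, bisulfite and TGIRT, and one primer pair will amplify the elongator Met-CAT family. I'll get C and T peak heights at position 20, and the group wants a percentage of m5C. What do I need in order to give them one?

Normally I'd report C/(C+T), but that assumes every C came from cytosine. This family includes C20 and U20 members, and TGIRT can misread U20 as C, probably because it is modified. Pyrosequencing inherits whatever is in the cDNA, and dividing by the C members' share would enlarge the error.

I'll list each expressed member's base, then sequence individual molecules with and without bisulfite and try sorting them by conversion-proof differences elsewhere. Until I know which members supply the Cs, I'll report unresolved retention, with no methylation percentage or dilution correction.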